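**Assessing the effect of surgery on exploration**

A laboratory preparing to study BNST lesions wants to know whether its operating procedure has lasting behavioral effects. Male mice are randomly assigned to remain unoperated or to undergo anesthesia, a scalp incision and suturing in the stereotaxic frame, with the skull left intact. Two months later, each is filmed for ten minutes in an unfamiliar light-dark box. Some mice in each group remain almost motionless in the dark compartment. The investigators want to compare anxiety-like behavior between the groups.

The interpretation of stillness depends on what was done to the brain. When inhibitory neurons of the BNST or central amygdala have been chronically destroyed, mice may develop epilepsy over this same interval. Seizures, apparently encouraged by novelty, can then masquerade as fearful behavior, and EEG must accompany the test. Here the skull was never opened and no lesion was made. There is no reason to suspect that process, and conventional video scoring is appropriate.

Begin by confirming that both groups were tested under the same illumination, at comparable times of day and from the same starting compartment. Give the recordings coded names so that scoring is blind.

Next, define a crossing consistently, for example as all four paws passing through the doorway. Record time in the light, number of crossings and latency to the first entry into the light. Measure distance traveled wherever the camera permits. The primary outcome is the percentage of time in the light, which for this session is the number of seconds there divided by 600 and multiplied by 100.

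Retain animals that stay in the dark. Their avoidance is a valid observation, and discarding it would bias the comparison more than most scoring choices would. A mouse that never emerges contributes zero light time and a latency censored at 600 seconds. Exclude sessions only for reasons fixed beforehand, such as camera failure.

Then plot each animal and estimate the difference between groups with a confidence interval, allowing for shared cages where necessary. Examine the activity measures alongside it, since generally sluggish animals may also emerge less often.

Finally, read lower light time with otherwise comparable activity as increased anxiety-like behavior. Conclude that the procedure has no important lasting effect on this measure only if the interval is narrow enough to exclude a difference that would matter to the planned experiments.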